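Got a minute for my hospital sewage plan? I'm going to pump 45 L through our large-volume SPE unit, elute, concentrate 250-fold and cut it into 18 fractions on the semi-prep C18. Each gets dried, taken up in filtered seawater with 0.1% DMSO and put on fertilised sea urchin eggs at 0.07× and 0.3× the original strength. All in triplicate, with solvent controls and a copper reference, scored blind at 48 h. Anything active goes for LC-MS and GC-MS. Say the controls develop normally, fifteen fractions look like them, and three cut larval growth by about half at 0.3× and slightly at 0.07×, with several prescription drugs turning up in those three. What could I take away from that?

The extract meets tubing, sorbent, solvents and a C18 column that the solvent controls never see, so leached plasticisers, surfactants or carryover deserve consideration. Scale argues against them. The 45 L becomes 180 mL, which is diluted about 830-fold for the 0.3× test. Anything shed during extraction is effectively spread through 150 L, so a contaminant active at, say, 10 to 100 µg/L would require roughly 1.5 to 15 mg. That is a lot for cleaned, conditioned equipment, while sewage readily supplies organics on that scale. The fifteen normal fractions also argue against general toxicity from mobile phase, drying, vials or DMSO. They cannot exclude a contaminant eluting in a narrow window, but that is the less likely source. A processed blank would check this and help remove background peaks from the spectra.

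The other question is how much the drug identifications establish. Each C18 fraction collects many sewage compounds of similar hydrophobicity, and prescription drugs would be expected in inactive fractions too. Their presence makes them candidates, with their contribution depending on concentration and potency.

The reasonable conclusion is that the sewage contains extractable organics that inhibit larval growth below their original concentration, with the detectable activity concentrated in three fractions. Each gives about half inhibition near 0.3×, although two doses do not establish a precise EC50. Those fractions are the right ones to pursue, and the drugs form a sensible shortlist. Confirming and quantifying them against standards, then testing them singly and mixed at the measured levels, would show how much of the effect they explain.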